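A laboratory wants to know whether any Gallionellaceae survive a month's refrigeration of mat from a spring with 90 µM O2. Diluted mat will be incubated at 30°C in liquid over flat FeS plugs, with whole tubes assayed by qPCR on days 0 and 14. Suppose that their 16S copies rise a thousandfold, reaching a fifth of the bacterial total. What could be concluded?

DNA from dead cells is no concern, since the day 0 assay already counts it. The design does, however, let cells sediment out of their preferred zone, which can suppress growth. Iron oxidizers probably descend with their oxides onto oxygen-poor FeS, and work aiming at strong enrichment therefore uses a slanted plug beside a bare agarose shelf held near field chemistry.

That suppression may well occur here, but the question is only whether any cells survived. A shortage of oxygen could hide survivors, but could not make dead cells multiply. The rise would establish that some Gallionellaceae remained viable, and the flat plugs can be used as planned.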